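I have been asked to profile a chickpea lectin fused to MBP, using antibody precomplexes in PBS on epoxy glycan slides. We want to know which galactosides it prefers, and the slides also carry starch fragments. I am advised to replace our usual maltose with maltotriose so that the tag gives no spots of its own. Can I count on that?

Yes, I can. In this format, 10 mM maltotriose during binding, with competitor also in the washes, clears all visible tag signals. The same concentration of maltose leaves some on maltotriose and longer maltodextrins, which I could misread as the lectin binding starch fragments.

I will therefore make the precomplex in 10 mM maltotriose and keep competitor in every wash. Alongside it I will run equimolar MBP, detected identically, with and without maltotriose. I will report only glycans that are positive in every replicate and dark in the blocked control.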